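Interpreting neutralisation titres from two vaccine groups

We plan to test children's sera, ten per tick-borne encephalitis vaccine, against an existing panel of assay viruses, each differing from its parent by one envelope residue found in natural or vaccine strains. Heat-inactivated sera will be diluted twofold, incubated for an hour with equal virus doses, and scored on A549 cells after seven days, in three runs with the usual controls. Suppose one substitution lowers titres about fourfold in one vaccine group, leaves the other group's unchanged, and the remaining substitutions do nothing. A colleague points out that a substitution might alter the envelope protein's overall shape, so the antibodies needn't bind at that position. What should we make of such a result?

A neutralisation titre sums the activity of many antibodies, so one substitution lowers it substantially only if it disturbs a dominant target or makes the particle generally harder to neutralise. Flavivirus envelope substitutions can do the latter by changing protein packing or epitope exposure, so your colleague's suggestion is reasonable in principle.

However, an overall change in shape should affect sera from both groups, since both vaccines raise antibodies against nearly identical envelope proteins. Here the second group neutralises the same virus at the same dose just as well as its parent. That argues strongly against a broadly altered or generally resistant particle, and against a dosing error. The other substitutions having no effect also shows that the first group's sera are not sensitive to just any change. A fourfold fall is two dilution steps, which is convincing if consistent across ten children and three runs.

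You should conclude that the vaccines induce antibodies of different fine specificity, and that much of one group's neutralising activity depends on that residue. It most likely lies in or beside a dominant epitope, and the conclusion holds whether antibodies touch it directly or it shapes their binding site locally. Compare each child's variant-to-parent titre ratio between groups, and report it alongside the residue each vaccine strain carries at that position.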